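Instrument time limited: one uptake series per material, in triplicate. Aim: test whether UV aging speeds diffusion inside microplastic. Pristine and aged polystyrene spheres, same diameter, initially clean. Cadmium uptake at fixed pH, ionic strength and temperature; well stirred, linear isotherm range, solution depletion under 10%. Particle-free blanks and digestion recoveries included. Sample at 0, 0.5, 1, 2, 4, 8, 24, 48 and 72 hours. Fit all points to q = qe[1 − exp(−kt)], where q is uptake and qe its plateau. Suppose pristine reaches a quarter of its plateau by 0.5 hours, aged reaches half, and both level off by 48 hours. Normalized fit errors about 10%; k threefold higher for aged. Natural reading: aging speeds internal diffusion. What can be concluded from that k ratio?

The controls address the usual concerns. Blanks and recoveries cover wall losses and incomplete digestion, fixed chemistry holds cadmium speciation steady, and low depletion keeps the driving concentration nearly constant. Equal diameters remove the size effect, while stirring reduces external transport resistance.

The treatment, however, does more than alter the interior. UV oxidizes and roughens the surface, creating sites that can bind cadmium quickly. Digestion counts surface and internal cadmium together, and hydrated ions enter glassy polystyrene poorly, so the surface share could be large.

The equation has no separate term for that share. It starts at zero and assigns all uptake one rate, so a rapid surface step must inflate k. Could that be enough here? Suppose a third of the aged capacity fills almost immediately, and the remainder fills exactly as the pristine material does. At 0.5 hours, aged uptake would be one third plus a quarter of the remaining two thirds, which is one half. That reproduces the observation with no change in diffusion.

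The later points add a warning. Single exponentials through the half-hour values have rates of about 0.6 and 1.4 per hour, and both would be essentially complete by 8 hours. If uptake continues much beyond that, k is blending fast and slow stages. Fit errors of 10% do not exclude this, and triplicates cannot remove the bias.

No further instrument time is needed to examine it. I would refit the existing series with a rapid initial fraction plus a spherical diffusion term, and compare the slow rates with their uncertainties. These may be poorly constrained, and even a difference could reflect slow surface binding.

The threefold ratio therefore supports only that aged particles approach their own plateau faster at early times. It does not establish faster internal diffusion.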